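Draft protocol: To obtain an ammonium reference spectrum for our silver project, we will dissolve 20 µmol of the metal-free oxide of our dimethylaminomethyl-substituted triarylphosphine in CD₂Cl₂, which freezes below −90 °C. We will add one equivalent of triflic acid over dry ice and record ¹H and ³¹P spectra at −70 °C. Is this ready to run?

Comments: Freezing is no concern, with twenty degrees to spare. The acid does bring an anion that barely binds metals, and a loosely held metal with no new partner can escape into an insoluble salt. Triflic acid does this to a dimethylaminophenyl phosphine–AgCl complex, shedding AgCl and protonating phosphorus, whereas cold HCl preserves the bond, probably by forming P–AgCl₂⁻.

That failure needs a metal to lose and a phosphorus lone pair to uncover. Your oxide offers neither, and the amine is its most basic site, so proceed as drafted.

1. Record the starting spectra at −70 °C.
2. Add 20 µmol of triflic acid in the cold bath and mix.
3. Acquire again, noting the N–H and N-methyl shifts.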